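Lineage recording aims to recover a clone's growth from heritable marks in its cells. One shortcut builds a family tree by simple clustering, locks its shape, and estimates the dates again. Growth can come out far too fast, possibly because the model can accommodate misplaced cells only by crowding divisions early.

Another shortcut describes a continuous microbial culture as a series of discrete generations. It can recover a strongly beneficial variant's advantage while overstating how often the variant appears, because that rate compensates for faulty timing. Both shortcuts lock a structure and displace its faults into an estimate.

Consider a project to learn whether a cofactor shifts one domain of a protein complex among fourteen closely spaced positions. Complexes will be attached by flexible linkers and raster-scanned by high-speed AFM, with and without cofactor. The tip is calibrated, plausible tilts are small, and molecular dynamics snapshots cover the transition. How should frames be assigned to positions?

Ask first what a candidate method would lock. Matching static images fixes the pose for the whole scan, as the shortcuts fix the tree or the generations, so any mismatch must pass into conformation and tilt. A linked particle moves between lines, leaving uneven edges that can dominate a whole-image score. Wrong states then win despite a known tip and small tilts, and a real cofactor shift could be smeared away.

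Choose instead a method that includes the motion. Render thousands of snapshots into at least a million image pairs, one clean and one with fresh pose jitter on every line. Suitable starting standard deviations are 0.9 nm laterally, 2.5° in tilt and 5° in-plane. Err generously, since distortion much stronger than that seen in training costs accuracy. Train a classifier with a denoising decoder, and merge states that it confuses on held-out trajectories. Classify each real frame, then find its orientation by fitting that state's central structure to the denoised image.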